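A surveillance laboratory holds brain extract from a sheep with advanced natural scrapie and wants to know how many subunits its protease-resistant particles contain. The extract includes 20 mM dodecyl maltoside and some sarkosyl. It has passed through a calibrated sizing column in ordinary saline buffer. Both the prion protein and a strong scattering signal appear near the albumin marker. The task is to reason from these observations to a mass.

Elution volume reflects size only when particles do not bind the matrix. Suppose instead that a large particle outruns the sample's detergent, sticks, and moves again when micelles catch up. Then V(particle) ≈ V(micelle), whatever its mass.

Next, micelle concentration = (total detergent − critical micelle concentration) / aggregation number. For the maltoside alone, this is roughly (20 − 0.17)/140 = 0.14 mM, or 10 mg/mL. Scattering yields approximately the weight-average mass, ΣcM/Σc, with c in mass per volume. When protein is scarce, this approaches the micelle's 70 kDa.

Both readings can thus describe detergent, so size requires a column-free measurement. Sediment load and peak through velocity gradients with monomer and size standards, matching sample density to the top and including a detergent gradient. If the methods conflict, report the sedimentation bound.

Expect hundreds of kilodaltons to megadaltons in late disease, although early or freshly amplified material can be mostly small oligomers. The release mechanism is inferred from rodent prions and results differ among labs, so test it in sheep by adding detergent to the running buffer and looking for earlier elution.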